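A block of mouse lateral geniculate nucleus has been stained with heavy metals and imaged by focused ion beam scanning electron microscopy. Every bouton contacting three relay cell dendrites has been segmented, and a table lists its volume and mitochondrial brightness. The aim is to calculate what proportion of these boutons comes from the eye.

Staining records structure, from which origin must be inferred. Retinal terminals have pale mitochondria, but similarly sized interneuron dendritic terminals (F2 boutons) can too. Therefore, pale count = retinal boutons + pale F2 boutons, and a size cutoff cannot remove the second term.

Connectivity can. Inspect each pale or ambiguous bouton, subtracting those that both make and receive synapses or arise from a dendrite with presynaptic sites. Until then, the count is only putatively retinal and possibly inflated. Laboratories report mixed results on this overlap, so tally the pale F2 boutons in your block.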